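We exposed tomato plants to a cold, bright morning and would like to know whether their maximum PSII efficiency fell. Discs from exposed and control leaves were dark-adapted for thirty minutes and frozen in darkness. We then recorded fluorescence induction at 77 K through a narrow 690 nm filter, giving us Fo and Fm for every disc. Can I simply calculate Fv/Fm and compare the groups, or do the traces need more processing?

Yes, the ordinary calculation is right for these traces. Overlap between the photosystems becomes a problem when a far-red channel is treated as pure PSI, as in estimates of spillover. PSII has an extended emission tail there, which inflates the variable signal. Such work calls for finding the Fv/Fm minimum, usually around 750 nm, and fitting the PSII contribution that remains.

Your filter passes 690 nm, where emission at 77 K comes almost entirely from PSII, the very photosystem you want to measure. You have no PSI channel to correct.

Subtract the instrument background and calculate (Fm − Fo)/Fm for each disc. Confirm that the recording resolves the start of the rise and reaches a plateau. Use only the first illumination of each disc, because centres closed at this temperature largely stay closed. Average the discs within each plant, then report the difference between groups with a confidence interval. A lower value in the exposed plants indicates a loss of maximum PSII efficiency that persisted through your dark period.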